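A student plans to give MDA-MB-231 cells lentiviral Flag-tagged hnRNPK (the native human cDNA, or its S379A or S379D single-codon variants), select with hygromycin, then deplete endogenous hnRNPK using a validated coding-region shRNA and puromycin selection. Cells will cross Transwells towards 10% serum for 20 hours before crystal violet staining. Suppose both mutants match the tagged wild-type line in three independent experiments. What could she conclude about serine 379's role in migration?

Let's imagine that she concludes serine 379 doesn't matter, and turns out to be wrong. Both selections worked, endogenous hnRNPK fell, and the Transwells were reproducible. Which step could have misled us?

We might suspect the engineering, since a tag, two infections and two antibiotics could shift migration. But all three lines share that history. It would have to nearly abolish migration or saturate the assay to hide a real difference, and we have no particular reason to expect either.

Now let's draw the transcripts and mark where the shRNA binds. Its target lies in the coding region, and our constructs carry the native coding sequence. The Flag tag gives no protection, and a change at codon 379 matters only if the target happens to span it. So the shRNA will almost certainly attack all three transgenes along with the endogenous message. Hygromycin resistance doesn't show that the tagged protein survives, and neither does a Flag blot done before knockdown.

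How much would that matter? A validated shRNA should remove most of the transgene product. Strong overexpression might leave a useful amount, but we can't assume so. We are probably comparing three similarly depleted lines, with a little tagged protein alongside residual endogenous protein. Those could match whether or not the serine matters.

She therefore can't conclude anything about serine 379 from this result. She should put several silent changes into the shRNA target site in all three constructs, or use a validated shRNA against a 3′ UTR sequence that they lack. After both selections, she should blot for Flag and total hnRNPK to confirm comparable, near-normal replacement. She also needs control-shRNA and empty-vector knockdown lines to show that depletion changes migration and wild-type restores it. If the mutants still match then, she can say that these substitutions have no detectable effect in this assay.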